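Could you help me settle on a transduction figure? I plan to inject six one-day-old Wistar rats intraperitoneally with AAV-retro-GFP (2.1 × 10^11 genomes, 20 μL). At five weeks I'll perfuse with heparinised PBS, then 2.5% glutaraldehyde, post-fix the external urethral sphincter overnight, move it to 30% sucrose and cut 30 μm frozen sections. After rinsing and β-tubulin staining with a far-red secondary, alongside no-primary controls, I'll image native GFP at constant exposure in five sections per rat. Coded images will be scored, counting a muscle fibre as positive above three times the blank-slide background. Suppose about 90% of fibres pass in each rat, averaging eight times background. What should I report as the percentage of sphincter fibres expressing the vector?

Let's start with what the camera responds to, which is any green emission under blue excitation. We want that to be GFP, but we have fixed the tissue overnight in 2.5% glutaraldehyde. Glutaraldehyde reacts with proteins to form products that fluoresce broadly, strongly so in green, and muscle fibres are packed with protein. Rinsing and sucrose won't remove these products, and the fixation may also dim genuine GFP.

Now let's imagine that the vector transduced nothing. We would expect nearly every fibre to glow, consistently from rat to rat. Could that reach eight times background? Easily, because our background is a blank slide with no tissue on it. Even muscle's natural fluorescence might clear a threefold threshold against glass.

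Would our controls warn us? The no-primary sections test the far-red antibody staining, but contain the same fixative and any GFP, so they would look equally green. Neonatal AAV may well transduce some muscle, but we can't separate its contribution here.

So we shouldn't report 90%, or any transduction percentage, from these images. That figure most likely reflects fixative-induced fluorescence. We should instead use 4% paraformaldehyde with a short post-fix of a few hours, process vehicle-injected littermates identically, and set the threshold from their sphincter fibres, for example at the 99th percentile. We can confirm with anti-GFP staining in far-red, moving tubulin to another channel or adjacent sections. The fraction of fibres above that tissue-based threshold is the figure to report.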